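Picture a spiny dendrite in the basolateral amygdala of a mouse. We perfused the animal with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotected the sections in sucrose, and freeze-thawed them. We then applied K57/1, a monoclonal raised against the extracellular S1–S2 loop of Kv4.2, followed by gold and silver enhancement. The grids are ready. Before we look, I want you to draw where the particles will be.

Start from what this same antibody does in similarly fixed tissue, and give that priority over the topology diagram. K57/1 labels the cytoplasmic side. So draw your dots just inside the extrasynaptic membrane of the shaft and spines, and mark the predicted extracellular epitope with a separate symbol. If you followed the immunogen, your dots are on the wrong side.

You might blame large silver grains or oblique sections. But the peroxidase product also lies inside dendrites, and replicas label on the protoplasmic face. Positional scatter cannot explain that agreement.

How would we check our own material? Count both sides of membranes cut cleanly across. Run a C-terminal antibody alongside, inspect both replica faces, and process knockout sections identically. If the inner label matches the second antibody and disappears in the knockout, accept it.

Keep the claim modest, because the evidence is thin and qualitative, and nobody knows the cause. The knockout shows dependence on Kv4.2 without identifying the epitope. We have not overturned the native topology, and the next antibody needs its own check.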